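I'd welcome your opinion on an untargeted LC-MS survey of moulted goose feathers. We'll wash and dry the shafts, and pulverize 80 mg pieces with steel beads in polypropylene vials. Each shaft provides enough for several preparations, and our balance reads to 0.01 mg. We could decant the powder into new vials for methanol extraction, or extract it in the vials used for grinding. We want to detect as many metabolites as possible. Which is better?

The usual objection to decanting is that it wastes precious material, but you have plenty, and can weigh it accurately.

What catches my eye is that your second option asks one plastic surface to withstand both battering and soaking. The battering leaves scratches, and an organic liquid then pulls contaminants from the damaged material. In a mass spectrometer, these add peaks of their own and can weaken those of other compounds.

This happens when hair is milled with steel beads and extracted in the same tube, even a high-quality one. Feather shaft is also hard, dry keratin, and your beads, vials and methanol are much the same, so I suspect it will happen to you. I can't say how strongly, since feathers may change how the wall wears. If it does, your survey will underestimate the variety of metabolites, and removing blank features won't recover the ones that were suppressed.

I would decant, keeping all solvent out of the grinding vials. To test my suspicion, prepare bead-milled blanks both ways and compare feature counts and total signal, which should be lower after a mock transfer. Empty vials may wear differently from full ones, and debris can travel with powder, so also look for evenly spaced polymer peaks in real extracts made each way.

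For the survey, pour the dry powder into a clean, tared vial, leaving the beads and anything stuck to the wall. Record the mass before adding a fixed volume of methanol, and normalize every feature to that figure instead of the 80 mg you began with.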